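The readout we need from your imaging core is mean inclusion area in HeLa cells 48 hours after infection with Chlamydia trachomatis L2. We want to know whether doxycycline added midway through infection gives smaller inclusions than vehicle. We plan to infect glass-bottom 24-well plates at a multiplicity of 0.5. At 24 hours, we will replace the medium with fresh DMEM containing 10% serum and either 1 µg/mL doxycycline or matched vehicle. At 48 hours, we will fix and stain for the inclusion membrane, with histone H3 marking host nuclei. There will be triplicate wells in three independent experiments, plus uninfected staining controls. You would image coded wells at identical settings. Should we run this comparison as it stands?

For this comparison to work, inclusions must still have growing to do when the drug arrives. At 24 hours, L2 inclusions are well established but have substantial expansion ahead, and 1 µg/mL doxycycline is well above the concentration that inhibits susceptible Chlamydia. There is therefore room for a clear difference by 48 hours. Both arms get fresh medium, so feeding cannot explain one.

We also need to be able to outline treated inclusions. If your membrane marker is a bacterial Inc protein, doxycycline will curb its further production, and staining could be dimmer. However, the membrane will have had a full day to acquire these proteins, and by then it surrounds a vacuole several micrometers across. You are measuring the area inside that rim, which depends much less on marker abundance than an intensity readout would. Histone H3 only locates host nuclei, so changes in its brightness would not enter the measurement.

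Next is whether the two arms leave comparable inclusions to measure. At a multiplicity of 0.5, roughly three quarters of infected cells should receive a single infectious unit, and fusion in the rest should be largely complete before treatment. Some vehicle inclusions may begin to exit by 48 hours, but losing the most mature ones would tend to narrow the expected difference, so it would not falsely make treated inclusions look smaller.

Finally, the uninfected wells reveal background staining, coding and identical settings guard against measurement bias, and the three independent experiments provide replication beyond the triplicate wells. Your question is about size alone, which is exactly what this measures. Yes, run the comparison as it stands.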